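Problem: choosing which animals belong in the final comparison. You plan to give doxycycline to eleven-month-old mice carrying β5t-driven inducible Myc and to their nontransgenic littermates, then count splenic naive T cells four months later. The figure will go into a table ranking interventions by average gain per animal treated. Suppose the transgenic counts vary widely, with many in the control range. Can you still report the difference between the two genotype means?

Assessment: Yes. A wide spread is no surprise in this model. After a two-week doxycycline pulse at this age, only about a third of transgenics regrow the thymus, although the others show similar epithelial reporter labeling. That causes trouble when the aim is to learn what a regrown thymus does, because the genotype mean blends animals that have one with animals that don't. Such studies need extra mice and grouping by thymus size.

Your table asks for the gain per animal treated. A mouse that receives doxycycline and gains nothing is part of that quantity, whatever the reason for its failure to respond. Keeping only the enlarged thymi would misstate what the intervention delivers and could unfairly lift it in the ranking.

Action: Include every induced transgenic and every doxycycline-treated littermate. Allow for the wide spread when choosing the sample size, and plot individual counts so that readers can see it. Subtract the littermate mean from the transgenic mean, and enter that difference in the table with its confidence interval.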